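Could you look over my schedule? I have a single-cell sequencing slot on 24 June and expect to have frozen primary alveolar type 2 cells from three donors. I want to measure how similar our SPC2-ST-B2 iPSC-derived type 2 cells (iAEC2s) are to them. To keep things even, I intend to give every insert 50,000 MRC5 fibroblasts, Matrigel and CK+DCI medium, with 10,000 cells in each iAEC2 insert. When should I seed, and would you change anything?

Yes, take the MRC5 cells out of the iAEC2 inserts. At your five-to-one ratio in CK+DCI, they reduce SFTPC and NKX2-1 in this line within seven days, and a KRT17-high population emerges. Most primary cells retain SFTPC with those feeders, so equal treatment would make your line look less like them than it otherwise does.

On 3 June, seed 5,000 sorted primary cells with 50,000 MRC5 cells per insert, and do not passage them. Hold back uncultured cells from each donor for sequencing, as culture reduces maturation and immune transcripts.

On 17 June, seed 10,000 iAEC2s alone per 24-well insert, in 100 µL of equal parts Matrigel and CK+DCI. They grow faster and should reach similar confluence by your slot.

On 24 June, sort live cells, selecting EPCAM-positive ones from the cocultures. Skip any SFTPC reporter gate, which would conceal drift.

Expect a strong correlation, with more cycling and less maturity in the iAEC2s. Some differences may reflect feeders or culture length, so state both in your methods, and order MRC5 for the primary inserts only.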